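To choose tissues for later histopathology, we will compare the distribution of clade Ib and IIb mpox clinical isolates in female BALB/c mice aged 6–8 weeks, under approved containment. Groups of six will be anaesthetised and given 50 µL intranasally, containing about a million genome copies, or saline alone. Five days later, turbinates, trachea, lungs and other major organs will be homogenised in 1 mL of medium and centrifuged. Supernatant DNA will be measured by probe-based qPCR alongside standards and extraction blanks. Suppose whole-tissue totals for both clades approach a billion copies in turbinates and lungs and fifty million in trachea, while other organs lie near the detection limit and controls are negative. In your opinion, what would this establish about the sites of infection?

The first comparison to make is between what went in and what came out. Nasal dosing deposits virus along the airway, and qPCR detects DNA whether or not it has replicated, so leftover inoculum could contribute. However, the entire dose was about a million copies. Even if all of it persisted in one tissue, it would supply only about 0.1% of the turbinate or lung signal, or 2% of the tracheal signal.

That comparison assumes that copies in the stock and copies in tissue are measured on the same scale. The errors need not cancel, because homogenates contain inhibitors and centrifugation discards some cell-associated DNA. Both effects lower the tissue count, though, which strengthens the case for replication. To explain even the tracheal result, the dose would have to be underestimated at least fiftyfold, with no clearance over five days. That is implausible with a competent assay.

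Newly made virus can also move. Mucus carries material up from the lungs, and the tracheal total is only about 5% of the lung total, so luminal material could contribute appreciably there. This limits how confidently replication can be assigned to the tracheal lining, but it does not alter the choice of tissues. Transport is a much poorer explanation for similarly large totals at both ends of the airway.

The result would establish substantial genome replication by both clades in the respiratory tract, with turbinates and lungs as the main sites, probable tracheal involvement, and little evidence of spread to the other sampled organs at day five. It would not measure infectious yield or exclude spread at other times. Turbinates, trachea and lungs are the right tissues for histopathology, where antigen staining or in situ hybridisation can identify the infected cells.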